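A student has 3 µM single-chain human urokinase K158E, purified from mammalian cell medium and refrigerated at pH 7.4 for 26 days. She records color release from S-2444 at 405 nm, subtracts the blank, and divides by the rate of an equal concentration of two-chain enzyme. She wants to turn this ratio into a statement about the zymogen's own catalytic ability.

Calling this ratio intrinsic would credit the zymogen with any cleaved molecules' work. If fraction c is cleaved and intact molecules have relative activity z, then

ratio = (1 − c)z + c ≈ z + c.

Urokinase apparently cuts after Glu158 despite the mutation, so c can reach a percent or two while z is at most a few tenths of a percent. She must therefore minimize c by storing fresh protein with 10 mM benzamidine. Inhibition also lowers the ratio, so each session requires size exclusion followed immediately by assay. Cleavage evidence is limited and prolonged protection unverified, so she should confirm the ratio stays at its initial value.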